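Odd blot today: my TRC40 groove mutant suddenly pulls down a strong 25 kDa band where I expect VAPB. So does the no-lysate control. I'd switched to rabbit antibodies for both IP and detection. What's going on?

That's almost certainly the light chain of your IP antibody. It runs at about 25 kDa, close to VAPB at roughly 27 kDa, and your anti-rabbit secondary now recognises it because both antibodies are rabbit. Its presence without lysate means it comes from the reagents, so this blot doesn't show that the groove mutant has gained binding. A heavy-chain band near 50 kDa would fit too.

To confirm, run the no-lysate sample on a fresh strip and probe with secondary alone. If the band appears, you have your answer. Then fix it in one of these ways, easiest first:

1. Go back to different species for IP and detection if you still have the earlier antibodies, using a cross-adsorbed secondary.
2. Keep both rabbit antibodies and detect with a conformation-specific secondary, such as TrueBlot, or with protein A-HRP. Both favour intact IgG, so reduce and boil the samples thoroughly. An Fc-specific secondary also works at this size, although it leaves the heavy chain visible near TRC40. Avoid light-chain-specific secondaries, which would detect exactly the band you want to lose.
3. Keep the antibody out of the eluate. Crosslink it to the beads, pre-wash with glycine at pH 2.5, and elute without reducing agent. If your TRC40 is FLAG-tagged, peptide elution from anti-FLAG resin is simpler.

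If you have eluate left, rerun it with the second option and you may not need to repeat the IP. A 12% gel run a little longer helps separate the two bands, and an input lane will show exactly where VAPB sits. Should the band appear only when the primary is included, check for contaminated buffer or spillover by running fresh beads and buffer with an empty lane on either side.

For the repeat, put wild type, groove mutant, control IgG and no-lysate samples side by side, and normalise VAPB to recovered TRC40. Real VAPB may be hidden under today's band, so don't score the mutant as negative yet either.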